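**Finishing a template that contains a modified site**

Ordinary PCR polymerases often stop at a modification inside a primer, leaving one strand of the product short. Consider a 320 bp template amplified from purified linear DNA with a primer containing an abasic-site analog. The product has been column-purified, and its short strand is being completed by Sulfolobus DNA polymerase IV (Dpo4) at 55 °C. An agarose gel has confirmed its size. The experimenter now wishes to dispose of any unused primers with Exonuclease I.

Because the two enzymes tolerate the same buffer, it seems natural to cool the tube and add the nuclease. Cooling, however, stabilizes short pairings between primers, and Dpo4 still synthesizes DNA at 37 °C. With dNTPs available, it can turn paired primers into primer dimers. Exonuclease I acts only on single strands, so any dimer formed before digestion is complete will persist and may accompany the template through a column. The governing rule is therefore to remove polymerase and dNTPs before digestion whenever primers may be present.

Begin by examining a sample of the PCR product by denaturing PAGE with a sensitive stain such as SYBR Gold. Neither an agarose size check nor an earlier column establishes that primers are absent. If none are detectable, digestion can proceed in the fill-in mixture.

If primers are seen, or the check is omitted, column-purify immediately after the 55 °C incubation. Some primer may pass into the eluate, but nothing remains to extend it. Brief heating cannot achieve this, as Dpo4 is thermostable. Add a compatible magnesium-containing buffer, such as ThermoPol, to 1X.

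For each 100 µl of cooled sample, add 0.5 µl of Thermolabile Exonuclease I. After 4 minutes at 37 °C, move the tube to ice, bring the block to 80 °C, and heat the tube for 1 minute. Recover the DNA on a column, using two washes and eluting in 10 mM Tris-HCl, pH 8.0.

Native and denaturing gels of material taken before and after digestion should show loss of primers without new short products. A band arising between primer and template suggests dimers. Additional nuclease is unlikely to help, so gel-purify or start again with the intermediate cleanup.

These gels matter because the effect is known only qualitatively, from one laboratory. Its severity probably varies with primer concentration and complementarity. The procedure also leaves plasmids intact, so it replaces gel extraction only for products amplified from oligonucleotides or purified linear DNA.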